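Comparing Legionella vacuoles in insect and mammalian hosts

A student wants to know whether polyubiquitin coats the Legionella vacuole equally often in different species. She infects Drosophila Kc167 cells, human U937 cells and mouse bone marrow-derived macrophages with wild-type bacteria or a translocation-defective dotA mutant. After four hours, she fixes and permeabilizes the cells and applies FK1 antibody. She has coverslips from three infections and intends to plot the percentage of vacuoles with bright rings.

Intact cells are the right starting point. Expect roughly 55–80% of wild-type vacuoles to score positive in the two mammalian hosts. However, FK1 also detects cytosolic polyubiquitin, which can conceal rings however many replicates are counted. Laboratories disagree on whether this happens in U937 cells, and the evidence in Kc167 is too thin to settle it, so test your own cultures.

1. Examine the controls in each host. If wild-type and dotA vacuoles are clearly distinguishable, score intact cells. This check determines whether isolation is needed at all.

2. Inspect the cytosol at identical, unsaturated settings. Calculate contrast = (rim mean − adjacent cytosol mean) / cytosol standard deviation. Ask whether the excess rim intensity in mouse cells would show against each other host's cytosol.

3. If bright cytosol obscures the positive control, isolate vacuoles from all hosts alike. Gently break unfixed cells in cold, isotonic, detergent-free buffer with protease inhibitors and N-ethylmaleimide, following breakage by microscopy. Pellet nuclei and unbroken cells at low speed. Spin the postnuclear supernatant onto coated coverslips, then fix and stain.

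4. In either preparation, identify vacuoles independently of ubiquitin, excluding bare bacteria with a membrane marker. Score at least 100 per replicate against a dotA-based threshold.

5. After isolation, verify that the low-background mouse cells score about as they did before and that dotA stays negative.

6. Compare preparations. A gap between hosts that closes suggests masking. One that persists calls for examining membrane damage, timing, ubiquitination and selective loss of fragile vacuoles.

While the positive control is obscured, report that recruitment could not be reliably assessed in intact cells. Finding masking neither supplies a correction factor nor proves equal recruitment. The contrast formula, buffer and handling checks reflect general practice and are not a validated protocol.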